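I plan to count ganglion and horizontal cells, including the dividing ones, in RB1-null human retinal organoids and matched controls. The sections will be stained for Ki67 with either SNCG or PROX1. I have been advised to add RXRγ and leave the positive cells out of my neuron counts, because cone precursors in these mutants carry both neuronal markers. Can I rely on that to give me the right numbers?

You can use RXRγ to reveal the co-expressing cells, but it has not been validated as a way to correct counts. You do need a cone marker, because proliferating cone precursors in these organoids express SNCG and PROX1, and your original panel would score them as dividing neurons.

First confirm that RXRγ labels the tumor-like cells in your mutants and leaves ganglion and horizontal cells unlabeled in age-matched controls. A marker that misses the former leaves your count inflated, and one that labels the latter discards real neurons.

Every counting section should then carry a nuclear stain, Ki67, SNCG or PROX1, and the cone marker. Read all four in each cell through a z-stack. Treat cone-negative cells with SNCG or PROX1 as candidate neurons, and use a further panel to flag cycling VSX2+ candidates as likely progenitors. Tally cone-positive cells separately, giving their share of all lineage-positive cells, along with Ki67 and numbers per organoid for each class.

If RXRγ passes both checks, start counting with it. If it fails either, put CRX or OTX2 through the same checks.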